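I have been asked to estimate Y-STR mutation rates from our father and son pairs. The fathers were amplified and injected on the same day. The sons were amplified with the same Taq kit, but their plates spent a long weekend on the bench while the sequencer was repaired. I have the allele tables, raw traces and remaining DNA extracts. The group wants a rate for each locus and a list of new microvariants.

Ordinarily I would divide mismatches by transmissions, but that could count storage changes as mutations. Leftover Taq can put a second untemplated base on A-tailed product, even at 4°C. Over a warm weekend, this N+1 product can replace the true allele, N, and pass for a clean microvariant.

So I will first reamplify the sons and inject an aliquot at once. The remainder goes straight to −20°C, although three volumes of formamide or about 3 mM EDTA would also serve. Reheating the old plates cannot remove a base. Extra Taq, longer final extension or tailed primers could make matters worse.

I will compare old and fresh sizes at every locus, including those with single peaks. Only father and son differences present in fresh product will enter the rates or the microvariant list.

Some kits seem unaffected, and I know nothing about ours. I will therefore leave untreated and stabilized aliquots over a weekend and calculate H(N+1)/[H(N) + H(N+1)] from peak heights. Growth in the untreated tubes alone would implicate the enzyme.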